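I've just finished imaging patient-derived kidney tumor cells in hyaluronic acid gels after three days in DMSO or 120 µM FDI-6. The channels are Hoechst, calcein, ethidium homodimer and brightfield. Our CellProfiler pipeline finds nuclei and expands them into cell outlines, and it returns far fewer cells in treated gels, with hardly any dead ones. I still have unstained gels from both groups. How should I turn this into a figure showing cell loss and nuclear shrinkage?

First, make calcein bodies your primary objects, with no requirement that they contain a nucleus. At high doses, FDI-6 can leave around half of cells without a Hoechst-visible nucleus, and ethidium may miss them. Your pipeline cannot find those cells, so some of the apparent loss may be artificial.

Keep thin, protruding shapes, include ethidium-positive cells, and flag anything found only in brightfield. Give each cell one row, and tabulate clusters you cannot split as colonies.

Then detect Hoechst objects separately and relate them to their parent bodies, so that several fragments still count as one cell. Retain rows with no DNA object and leave their nuclear area blank.

Your figure should show four values per gel: total cells, the share with undetectable nuclei, the share with fragmented nuclei, and total nuclear area per cell where measurable. The undetectable share should be near zero in DMSO.

Evidence for the size of this effect is limited, so verify yours by blinded hand counts through full stacks. Use your spare gels to check compound fluorescence and, after fixation, try another DNA dye, since absent staining need not mean absent DNA.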